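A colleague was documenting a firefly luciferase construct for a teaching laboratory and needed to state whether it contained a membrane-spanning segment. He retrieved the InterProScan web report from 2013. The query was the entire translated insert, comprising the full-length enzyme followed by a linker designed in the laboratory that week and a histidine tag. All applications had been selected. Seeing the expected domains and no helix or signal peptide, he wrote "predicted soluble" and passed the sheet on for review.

Reports like this appear to arise in two ways. A sequence the service recognizes receives stored matches, while an unfamiliar one is sent through the selected programs. Around 2013, that distinction mattered because queries identical to UniProt entries could come back with their domains but without transmembrane predictions. Licensing was the reported reason. A blank from such a query needs a fresh calculation or a direct TMHMM run before it supports any conclusion.

Natural firefly luciferase is in UniProt, so the relevant question for this review is exactly what was submitted. The query included a newly designed linker and a tag. Recognition requires identity across the whole sequence, and even one changed residue is enough to prevent it. These added residues made the construct an unfamiliar query, which would have been calculated afresh with the selected predictors.

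The entire insert was analyzed, so no terminal anchor could have been lost through truncation either. His ordinary reading of the report is correct. The sheet can be approved with "predicted soluble" as written.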